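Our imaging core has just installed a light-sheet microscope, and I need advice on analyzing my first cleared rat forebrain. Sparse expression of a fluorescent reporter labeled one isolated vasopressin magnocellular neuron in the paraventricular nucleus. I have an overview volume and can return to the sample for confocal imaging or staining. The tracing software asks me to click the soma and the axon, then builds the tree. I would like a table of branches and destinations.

Begin with every branch type set to undefined. This kind of neuron can give off two to four axon-like processes, and software that accepts one will file the others as dendrites, concealing their destinations.

1. Secure the fluorescence data before cutting or further treating the sample. Then confirm vasopressin and stain candidate axons for vesicular glutamate transporter 2 (vGluT2). You need no peroxidase development, but treat any separate blocks identically so that they still align.

2. Image the soma and proximal dendrites at high confocal resolution, since two origins can share one point. Seed a trace at every outgrowth and finish them all before assigning types. This step matters most.

3. Create four labels besides dendrite. Use "main axon" for up to two beaded fibers arching beyond the fornix and turning toward the median eminence, and "collateral" for their branches. Use "additional axon-like" for independent processes with vGluT2, a long untapering course, or an extensive arbor of thin beaded strands. Use "unclassified," in a distinct color, for short beaded twigs on dendrites, because beads cannot settle identity.

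4. Extend the imaged volume until no labeled fiber reaches its edge. Examine the lateral habenula, amygdala, preoptic area and the route down the third ventricle toward the suprachiasmatic nucleus. Medial axons may initially mingle with dendrites.

5. Review every automatic endpoint at the internal capsule, fornix or stria medullaris. Myelinated tissue can clear poorly, and signal may resume farther along the tract or at its target. Store any bridge as an inferred segment.

6. Inspect each junction plane by plane and save the stack. Reject autofluorescent specks and fibers that merely cross your cell.

7. Export origins and branch points for each class, once with the unclassified twigs and once without. Present them as lower bounds, since faint axons escape detection.

Only a small body of anatomy supports multiple axons, and initial segments have not been confirmed. Keep saying "axon-like," and accept a single axon if that is what the full inspection shows.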